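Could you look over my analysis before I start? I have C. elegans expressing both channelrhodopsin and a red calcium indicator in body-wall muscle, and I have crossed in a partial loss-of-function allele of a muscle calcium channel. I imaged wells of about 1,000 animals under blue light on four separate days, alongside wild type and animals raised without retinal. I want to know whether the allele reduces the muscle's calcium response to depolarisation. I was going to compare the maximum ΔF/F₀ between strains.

Comparing peaks is the usual approach, and its flaw is that it can miss a failure of transmitter release. When light drives the motor neurons, worms with poor vesicle loading or priming can still reach a normal peak, probably because their muscle has become more excitable. Those experiments need about two minutes of stimulation and a score for how the peak-normalised trace declines.

Your channelrhodopsin is in the muscle, however. Light depolarises it directly, so the response does not depend on a supply of synaptic vesicles. The size of that response is exactly what you want to know, and dividing each trace by its peak would erase it. Go ahead with your plan.

1. Take F₀ from the baseline before illumination.
2. Subtract the fluorescence offset caused by blue light, and confirm that the wells without retinal are flat.
3. Find the maximum of (F − F₀)/F₀ in each well.
4. Compare mutant with wild type, treating each day as a replicate.

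Provided that opsin and indicator expression are similar between strains, a consistently lower peak supports a reduced calcium response.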